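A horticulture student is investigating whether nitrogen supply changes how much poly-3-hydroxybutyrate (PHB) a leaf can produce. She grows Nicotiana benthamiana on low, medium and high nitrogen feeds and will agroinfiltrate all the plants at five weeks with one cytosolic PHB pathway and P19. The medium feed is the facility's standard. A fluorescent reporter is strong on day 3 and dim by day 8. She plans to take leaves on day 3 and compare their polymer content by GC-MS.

Question 1. What could her planned harvest tell her about nitrogen?

It might tell her nothing. Cytosolic PHB builds up slowly and can remain undetectable throughout the reporter peak at days 3–5. All three feeds could give blanks even if they support different yields. She should plan for a second infiltration and a day 13 harvest, even though she may worry about the polymer harming the leaves.

Question 2. How should she carry out the experiment?

On day 0, she equalises the pathway and P19 strains at an OD600 of 0.5 or 1.0, combines equal volumes and infiltrates marked areas of mature leaves. Each feed needs about ten biological replicates and its own pathway-free controls. On day 5, she repeats every infiltration in the same place using fresh cultures. On day 13, she scores damage and freezes weighed samples of about 100 mg.

The ground tissue receives one methanol wash and two ethanol washes, each lasting an hour at 55°C. She heats it in sealed reaction tubes at 100°C for four hours with 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and the internal standard, methyl 3-hydroxyvalerate. Once it has cooled, she adds 4 mL of 0.9 M sodium chloride and silylates part of the lower phase. She converts the ratio of m/z 189, from PHB, to m/z 203, from the standard, into polymer mass using pure PHB calibrants.

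Question 3. When can she trust the comparison?

The standard-feed plants must first exceed their controls and the quantification limit. An empty immunoblot at harvest does not disqualify a sample, since the enzymes can disappear before the polymer does. The best harvest day is unknown, as is the benefit of re-infiltration apart from extra time. She should retain both unless a pilot supports a simpler schedule.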